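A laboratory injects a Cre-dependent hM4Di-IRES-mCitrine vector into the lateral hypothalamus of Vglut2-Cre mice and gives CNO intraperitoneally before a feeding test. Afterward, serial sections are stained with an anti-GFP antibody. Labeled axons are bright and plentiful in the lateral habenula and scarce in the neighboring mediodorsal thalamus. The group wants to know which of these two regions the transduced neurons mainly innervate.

The right reading follows from what the antibody binds. When a fluorescent tag is fused to a receptor, it goes only where the receptor goes. Some axons may then stay dark although systemic ligand inhibits their cell bodies, and a separate map with an unfused reporter is needed.

Here, the IRES starts translation of mCitrine independently of hM4Di. The same neurons make both proteins, but mCitrine spreads through the cytoplasm wherever the receptor ends up. The anti-GFP antibody recognizes this free protein. The sections thus already provide an unfused reporter map, and ordinary anterograde analysis applies.

1. Every labeled axon comes from a transduced cell, so begin by charting the cell bodies. Apply the same placement criteria to all mice, and record any spread outside the lateral hypothalamus.
2. Signal also depends on processing, so stain matched levels together and image both regions with the same nonsaturating settings.
3. Boundaries drawn around bright fibers would bias the comparison, so outline each region using a counterstain and an atlas.
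4. Tissue contributes background, so set a threshold from reporter-negative sections stained alongside the others. Calculate fiber density as the area above threshold divided by the area sampled.
5. Axons can cross a region without ending there, so inspect them at high magnification and distinguish branched, varicose fibers from smooth passing bundles.
6. Sections from one mouse share an injection, so average them and compare the two regions within each animal.

If the difference holds across mice, report that the transduced neurons innervate the lateral habenula much more densely than the mediodorsal thalamus. No additional reporter cohort is needed for that anatomical conclusion. Whether the habenular projection controls feeding is a separate question for a pathway-restricted experiment.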